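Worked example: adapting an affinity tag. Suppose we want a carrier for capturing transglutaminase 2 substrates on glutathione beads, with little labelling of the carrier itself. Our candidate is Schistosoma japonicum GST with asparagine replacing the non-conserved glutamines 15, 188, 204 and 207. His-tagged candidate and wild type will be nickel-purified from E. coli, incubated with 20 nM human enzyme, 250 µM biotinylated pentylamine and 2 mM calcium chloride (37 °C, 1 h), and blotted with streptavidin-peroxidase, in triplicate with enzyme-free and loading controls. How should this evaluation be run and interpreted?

I start with what could still become labelled. Pentylamine reports reactive glutamines, and asparagine is not a substrate. Conserved Gln67 remains, but it sits in the folded glutathione site and should be poorly accessible. Histidines add no acceptor, although I would check the tag's linker for glutamines.

Could purification manufacture a clean result? Leached nickel or oxidation can inhibit the enzyme's catalytic cysteine, but would have to affect the candidate selectively. Exchanging both proteins into the same phosphate-free buffer, then adding fresh DTT, makes that unlikely and keeps calcium soluble. Streptavidin may also detect E. coli's biotin carrier protein near 22 kDa, which the enzyme-free lanes would expose.

Nickel purification also recovers protein that cannot bind glutathione. These substitutions spare the key binding residues, so I expect binding to survive, and would confirm it by comparing bound and unbound fractions on glutathione beads.

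I would therefore run the assay as planned, stop it with EDTA and sample buffer, and compare unsaturated, background-subtracted signals per amount loaded, including any crosslinked bands. I expect clear enzyme-dependent labelling of wild type and little of the candidate. With bead binding retained, that supports using it as a low-background carrier.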